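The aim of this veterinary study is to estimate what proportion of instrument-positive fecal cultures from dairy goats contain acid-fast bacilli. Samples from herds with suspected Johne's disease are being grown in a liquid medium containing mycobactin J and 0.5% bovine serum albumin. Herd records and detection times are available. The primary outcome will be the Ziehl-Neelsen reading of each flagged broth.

A negative reading is interpretable only if cells remain on the slide. Heat-fixed broth smears detach despite their albumin, which would bias our estimate downward. All primary readings will therefore come from slides given UV-C after heating, so that the albumin binds the cells in place.

We will spread 40 µL over a 1 cm circle, air-dry it and fix it at 65°C for 2 hours. Uncovered smears will then face the crosslinker lamps for a provisional 10 minutes at 3.5 mW/cm². The fallback is at least 4 hours of germicidal light in a closed cabinet. Slides will be considered viable throughout.

Performance in this medium is uncertain, so we will first run triplicate exposure series from one culture, with matched controls under dark paper. Blinded counts of 100 fields at 1,000× will identify the shortest adequate exposure. Sparse cultures will be validated separately because UV can reduce acid-fastness.

Each batch will include uninoculated medium, since more debris is retained and false-positive rates are unknown. We will report the proportion positive with a confidence interval allowing for clustering by herd.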